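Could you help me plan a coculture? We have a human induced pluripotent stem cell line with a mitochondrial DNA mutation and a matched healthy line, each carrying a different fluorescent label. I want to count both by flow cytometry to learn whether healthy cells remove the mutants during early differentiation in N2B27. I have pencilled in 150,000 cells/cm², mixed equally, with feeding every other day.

The usual approach is to pack cells together so that they compete harder, but this may shelter your mutants. In differentiating mouse embryonic stem cells, defective cells survive through ATF4, a stress factor induced by amino acid shortage. Their elimination needs extracellular L-proline to repress ATF4, and crowded wells probably run out of it. Results differ between laboratories and may not transfer to human cells, so run a pilot.

1. Above all, seed fewer cells. Try 10,000, 20,000 and 40,000 total cells/cm² beside your planned density. Human lines often survive sparse plating poorly, so find your own lower limit.
2. Grow each line alone at every total density.
3. Feed daily with a fixed volume containing about 0.2 mM proline. Avoid excess, which can kill healthy cells too.
4. Count on days three and four, and later if differentiation is slower.
5. Divide final by seeded counts to get expansion, then calculate elimination = 1 − (mutant expansion in coculture / mutant expansion alone).

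Keep the density that gives the most elimination with healthy monocultures.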